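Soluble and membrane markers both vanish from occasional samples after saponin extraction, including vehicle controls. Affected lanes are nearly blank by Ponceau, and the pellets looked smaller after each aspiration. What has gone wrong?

You are most likely aspirating the parasites during the washes. Shrinking pellets, blank Ponceau lanes and loss of both marker types point to physical loss, and the affected vehicle controls argue against a drug effect. Saponin pellets are small, loose and hard to see under dark lysate.

There are three things to fix, in order of likelihood:

- The tip is catching the pellet. Replace vacuum aspiration with a P1000, then a P200, leaving 30 to 50 µl behind at each wash. Point the tube hinges outwards and draw from the opposite wall. After the last wash, respin briefly and remove the remainder with a fine tip.
- The pellet is poorly packed. Spin in 1.5 ml tubes at about 4,000 to 5,000 g for 5 minutes at 4°C with gentle braking. Handle a few tubes at a time, since pellets loosen on standing, and limit washes to two or three.
- The extraction is too harsh. This is less likely because it usually removes soluble markers first, but suspect it if the last tubes processed are the ones that fail. Use 0.05 to 0.1% saponin for 5 to 10 minutes on ice, timed equally for every tube.

To tell these apart, split one culture and compare your usual method with careful pipetting, using three or four tubes each. Collect every supernatant separately, including anything normally sent to the vacuum trap, and respin at 10,000 g for 5 minutes. A recovered dark pellet containing both markers means you were discarding parasites. If that happens even with careful pipetting, increase the spin. Soluble marker remaining in the cleared washes points to excessive lysis.

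If losses continue, use more culture per tube and a single large wash, accepting some haemoglobin carryover. Keep the washes on ice until you have seen the final pellet, so that a lost sample can be rescued. Repeat the affected samples, because normalising a nearly blank lane is unreliable.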